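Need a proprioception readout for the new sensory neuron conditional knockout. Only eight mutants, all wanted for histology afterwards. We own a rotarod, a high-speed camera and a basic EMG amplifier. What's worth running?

I'd make high-speed video of ladder and beam walking your main readout. Both are sensitive to foot placement errors, cost almost nothing and leave the tissue intact. Test all eight against at least eight sex-matched littermates, ideally including Cre-positive controls, and score blind.

Over about two weeks, I'd run the following:

1. Start with brief tail suspension and free walking, looking for clasping, splayed limbs and abnormal posture. Record weight and a wire hang time to check for weakness.
2. Train on a horizontal ladder for two or three days, then test with irregular rungs 1 to 2 cm apart. Score hindpaw misses per step over five crossings, changing the pattern between sessions to prevent learning.
3. Use 12 mm and 6 mm beams, about 80 cm long, leading to a dark box. Count slips and crossing time over three runs each.
4. Film level walking at about 200 frames per second, with a mirror at 45 degrees underneath. Measure stance width, toe clearance and stride variability at matched speeds.
5. Finish with the rotarod, accelerating from 4 to 40 rpm over five minutes, three trials daily for three days. It is a useful supporting measure, but can miss mild deficits.

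If the mutants look normal, repeat the ladder under infrared light, if your camera can see it, because vision can mask a deficit. Treat each mouse as one data point, and expect eight to reveal only fairly large effects.

I'd skip implanted EMG, which risks both animals and muscle. If you can borrow a stimulator and practise on spare mice, record plantar H reflexes under ketamine and xylazine just before perfusion. A reduced H wave with a preserved M wave points to the Ia reflex pathway, although it bypasses the spindle itself.

Keep the unstimulated side for histology, including soleus spindle endings, DRG parvalbumin counts and VGLUT1 contacts on motor neurons. These help distinguish a proprioceptor defect from other causes of clumsiness. Save thoracic DRGs, thoracic cord and erector spinae too, since back and limb proprioceptors express different genes and a driver can affect one group while sparing the other.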